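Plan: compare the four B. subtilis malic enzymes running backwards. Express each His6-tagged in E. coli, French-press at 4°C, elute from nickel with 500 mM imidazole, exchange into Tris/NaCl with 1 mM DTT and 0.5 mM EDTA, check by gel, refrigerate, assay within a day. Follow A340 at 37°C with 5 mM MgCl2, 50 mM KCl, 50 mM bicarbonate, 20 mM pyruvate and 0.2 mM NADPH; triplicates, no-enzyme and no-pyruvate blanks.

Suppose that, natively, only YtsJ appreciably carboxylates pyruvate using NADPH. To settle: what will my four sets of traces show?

Your readout is NADPH consumption, so the first question is whether the mixture can drive carboxylation. With 20 mM pyruvate, 50 mM bicarbonate and no starting malate or NADP+, it can. Near neutral pH, a rough equilibrium estimate allows most of the NADPH to be oxidized. Even undiluted, your EDTA would bind only a tenth of the magnesium.

A flat trace could also mean damaged protein, since a gel doesn't establish activity. However, cold lysis, imidazole removal, DTT and use within a day are gentle treatment, and a small tag is usually tolerated. Under your supposition, damage to the other three wouldn't alter the pattern. YtsJ itself would have to lose nearly all its activity, which is unlikely. A quick forward assay with malate and NAD+ or NADP+ would confirm that the negative enzymes are functional.

Host enzymes could oxidize some NADPH, but nickel purification should leave little of them, and your no-pyruvate blanks will reveal any general oxidase activity.

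You should therefore see a clear, pyruvate-dependent fall in A340 with YtsJ, initially close to linear and then slowing as NADPH is depleted and equilibrium approaches. MaeA, MalS and MleA should track their blanks, with at most slight drift. NADPH contributes about 1.24 absorbance units in a 1 cm path, and pyruvate adds a few tenths of constant background, so compare slopes. Convert the blank-corrected initial slopes to rates using 6.22 per mM per cm.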